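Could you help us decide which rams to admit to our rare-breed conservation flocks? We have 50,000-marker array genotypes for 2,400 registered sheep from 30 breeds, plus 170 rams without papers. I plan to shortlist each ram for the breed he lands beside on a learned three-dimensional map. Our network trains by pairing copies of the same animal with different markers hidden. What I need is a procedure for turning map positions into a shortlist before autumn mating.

Your shortlist depends on how well unfamiliar animals are placed, so change the training first. With hidden markers alone, you could misassign around four times as many rams as with allele flipping, and hiding more is unlikely to help.

Whenever you generate a copy, pick a probability uniformly between 0 and 0.99 and flip each marker with that chance. A 0 or 2 becomes 1, and a 1 becomes 0 or 2 on a coin toss. Leave these edits unmarked, and keep the high rates even though they look absurd for sheep. Apply your masking afterward at a separately drawn rate, encoding missing as a fourth state.

Next, withhold some registered sheep and assign each by its three closest training animals. Compare old and new training across several seeds, because the advantage is not established for every network or for closely related breeds. Also remove a shared 20% of markers from groups of withheld sheep, and confirm that they do not gather by missingness.

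Finally, place the rams and shortlist by the same neighbor vote, sending split votes for further review.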